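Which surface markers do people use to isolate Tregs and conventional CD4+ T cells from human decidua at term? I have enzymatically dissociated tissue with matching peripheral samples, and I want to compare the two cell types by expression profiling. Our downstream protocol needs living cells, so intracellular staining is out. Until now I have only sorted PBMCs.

Keep your CD25/CD127 scheme for the PBMCs, but switch to CD25 versus CD26 for live CD4+ T cells from the tissue. Tregs sit in the CD25-high CD26-low corner. Some are CD127-positive, which is why copying the PBMC layout throws real ones away.

Be generous with conventional cells: accept low and intermediate CD25, with a little empty space before the Treg gate. You may see PD-1-high FOXP3-negative cells described as another regulatory subset, but their interferon-gamma and granzyme expression points towards conventional effectors. Insisting on PD-1-negative, CD25-negative, CD127-positive cells selects resting ones, and genes common to activated cells can then pass for Treg markers.

This hasn't worked equally well for everyone, and the donor numbers behind it are small. You can check by sacrificing a surface-stained aliquot from several preparations for FOXP3/Helios staining. For each gating scheme, divide the double-positives captured by total gated cells to get purity, and by total CD4+ double-positives to get recovery. Weigh both, and restain some of each sorted fraction, because neither is guaranteed pure.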